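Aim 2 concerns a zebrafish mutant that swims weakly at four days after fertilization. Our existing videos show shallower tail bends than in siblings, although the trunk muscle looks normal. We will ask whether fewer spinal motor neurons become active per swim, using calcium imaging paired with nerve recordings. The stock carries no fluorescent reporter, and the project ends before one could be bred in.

The outcome will be active cells divided by labeled cells, so labeling must be selective. Anesthetized larvae will have only their midbody skin removed, bilaterally, before 60 minutes in about 40 µM Calcium Green-1 AM in darkness, followed by washing. Preparations with torn muscle will be excluded, since damage could interrupt the presumed axonal uptake route or add interneurons to the denominator.

We anticipate labeling most nearby motor neurons and few sensory cells. Because support is sparse and indirect, we will verify coverage and off-target labeling using Rhod-2 AM in a separate motor neuron GFP line.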